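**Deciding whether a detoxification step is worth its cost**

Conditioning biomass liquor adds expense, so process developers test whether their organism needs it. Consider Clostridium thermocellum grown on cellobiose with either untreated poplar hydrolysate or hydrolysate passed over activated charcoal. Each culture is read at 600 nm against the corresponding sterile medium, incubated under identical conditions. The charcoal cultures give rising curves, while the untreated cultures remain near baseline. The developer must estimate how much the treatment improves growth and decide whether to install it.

The benefit can be estimated only after cell turbidity has been separated from the color of each culture. A sterile blank accounts for initial color and chemical drift, but not for color that the organism removes. Both wild-type and tolerant C. thermocellum can lighten poplar hydrolysate so much that OD600 falls below such a blank. A baseline trace is thus compatible with modest growth.

The error need not be equal in the two treatments. Charcoal removes color beforehand, leaving less for cells to fade. Growth may be understated more in untreated liquor, making charcoal look essential when it is merely helpful. The following procedure puts both on the same footing.

1. Measure both sterile media against water. Each value is an upper limit on the signal that fading could conceal in that medium.
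2. Prepare replicate cultures, including some without hydrolysate to verify the inoculum. Sample immediately and at intervals thereafter.
3. Measure each well-mixed sample against water. Centrifuge it and measure the clear supernatant promptly, preserving dilution and path length.
4. For every culture and time, compute **cell OD = whole-culture OD − supernatant OD**.
5. Handle the sterile media likewise to expose precipitates. Sterile supernatant minus culture supernatant estimates the bias in each treatment.
6. Recognize growth where the gain in cell OD exceeds replicate noise, and use those gains in the cost comparison.
7. Examine flat or doubtful cultures by cell counts or washed-pellet protein. Sugar and product measurements provide support when expressed as changes from time zero, since hydrolysate brings its own sugars and acetate.

Knowledge of this fading is qualitative and narrow, so the subtraction should be checked against a biomass assay in the liquor at hand. If cellulose replaces cellobiose, solids sediment with the cells, and pellet protein or nitrogen must be used instead. Finally, inhibited cultures may begin growing after eight days or so, and any finding of no growth must specify the observation period.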